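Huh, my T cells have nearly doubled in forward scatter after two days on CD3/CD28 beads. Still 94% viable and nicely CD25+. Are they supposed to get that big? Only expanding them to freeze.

Yes, that's normal. Activated T cells become blasts before they start dividing, and a near doubling of forward scatter at day two, with 94% viability and good CD25, means the stimulation has worked. Just widen your scatter gate so you aren't losing the biggest cells.

They'll grow quickly from about day three, so count every day or two and keep them around 0.5 to 1 million per mL in fresh medium with IL-2 (30 to 100 U/mL is typical).

For human cells, freeze around days 9 to 12, when growth slows and they're shrinking again, or a few days earlier for mouse. Pipette well to release the beads, remove them on a magnet, and freeze at about 10 million per mL in 90% FBS with 10% DMSO.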